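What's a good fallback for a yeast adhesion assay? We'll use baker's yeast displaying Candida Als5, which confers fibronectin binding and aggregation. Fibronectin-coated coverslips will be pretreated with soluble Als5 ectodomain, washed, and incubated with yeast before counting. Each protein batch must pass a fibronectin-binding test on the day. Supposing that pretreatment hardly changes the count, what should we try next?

Best answer: Inactive protein is everyone's first guess, but your daily binding test answers that. More telling is that competitor and cell carry the same aggregation-promoting molecule. When like binds like, a layer of competitor can seed fresh attachment even as it buries the original target. Your ectodomain might cover fibronectin perfectly well and then anchor yeast through their Als5. You'd see a weak effect and wrongly infer that the yeast were attaching to something other than fibronectin. A higher dose might only add anchors.

Self-blocking can give aggregates with no loss of adherence in a staphylococcal assay, possibly by this route. In yeast it's a suspicion to test, so change the blocker before raising the dose. Try a fibronectin-binding domain from an unrelated adhesin that doesn't aggregate, first confirming that it competes with Als5, because fibronectin is large and their sites may differ. Compare it with buffer, Als5 and a nonbinding protein at the same molarity, using empty-vector yeast for background.

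Count total yeast and the share in clusters. Since yours cluster anyway, look for an increase over buffer. Finally, coat coverslips with ectodomain alone, which should retain Als5 yeast but not empty-vector yeast if it acts as an anchor.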